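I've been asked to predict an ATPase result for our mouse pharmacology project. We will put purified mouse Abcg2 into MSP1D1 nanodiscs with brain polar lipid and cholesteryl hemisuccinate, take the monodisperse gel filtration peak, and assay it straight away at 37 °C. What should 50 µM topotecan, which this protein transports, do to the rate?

Aggregates should be no trouble in a fresh monodisperse peak. The harder part is forecasting a substrate's effect on an enzyme moved into new surroundings. If those surroundings speed its cargo-free turnover enough, taking on cargo becomes a net delay.

The discs might do that to the mouse protein. Having promised stimulation, I would then misread a drop as pure inhibition or a bad preparation.

Human ABCG2 behaves this way: topotecan stimulates it in liposomes and slows it in such discs, probably by retarding closure. The smaller estrone-3-sulfate stimulates in both, so the disc rate isn't capped. For mouse, I can only suspect the same.

I'll write "may well decrease, despite being transported". To settle it, I'll compare no drug, topotecan, 50 µM estrone-3-sulfate and Ko143 on one preparation, titrate the topotecan, and repeat in a second reconstitution and in proteoliposomes. If mouse follows human, the liposomes should show a lower absolute basal rate and the opposite response to topotecan.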